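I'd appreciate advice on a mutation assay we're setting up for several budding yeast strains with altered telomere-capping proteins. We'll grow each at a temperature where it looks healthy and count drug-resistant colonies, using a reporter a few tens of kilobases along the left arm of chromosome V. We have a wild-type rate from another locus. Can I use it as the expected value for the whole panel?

Resistant colonies record mutations made at the reporter's own location while the cells grew. Poor capping can leave that location single-stranded and hypermutable even in healthy cultures. With cdc13-707fs at 30°C, the effect reaches about 70 kb along this arm and disappears just beyond 90 kb. Those distances aren't established for other alleles or temperatures, so measure your own baselines.

1. Compare native CAN1, at 33 kb, between each mutant and wild type at your working temperature, using a dozen or more colonies apiece.
2. Calculate rates from μ = f/ln(Nμ), taking f as the resistant fraction and N as the colony's cell total. Compare medians with 95% confidence intervals.
3. Where the rate rises, repeat with the only CAN1 at about 50, 70 and just over 90 kb in both backgrounds.
4. Where it doesn't, set that gradient aside, and try a reporter closer to the end before excluding resection.

Treat untested sites within 90 kb as possibly elevated, and give each strain the expected value measured at its own reporter.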